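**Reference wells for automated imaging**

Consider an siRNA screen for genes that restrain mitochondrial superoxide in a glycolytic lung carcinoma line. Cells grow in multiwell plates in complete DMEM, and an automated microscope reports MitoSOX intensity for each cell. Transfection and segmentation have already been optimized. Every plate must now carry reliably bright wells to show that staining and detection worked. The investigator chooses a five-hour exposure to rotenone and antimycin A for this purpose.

The medium in these wells can matter more than the dose. With glucose present, glycolytic cells may show almost no increase after hours of respiratory inhibition, so a sound plate appears to have failed. Glucose withdrawal alone also does little, whereas the two together can give a large signal. The likely, though unproven, explanation is that glucose supplies ATP and the NADPH used in antioxidant defense.

The reference wells are prepared as follows.

1. Maintain the cells in their usual medium until treatment.
2. Make glucose-free DMEM with normal glutamine and cystine. Use dialyzed serum, as ordinary serum at 10% contributes about 0.5 mM glucose.
3. Supplement it with 0.5 µM rotenone and 100 µM antimycin A. Because the latter dose is high, also test 1–10 µM and select the lowest that works.
4. Aspirate the growth medium, rinse twice with warm PBS, and add the inhibitor medium for 4–6 hours.
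5. Load 5 µM MitoSOX for 30 minutes, preferably without glucose. Standard HBSS contains glucose. Use less dye if staining extends beyond mitochondria.
6. Wash and image promptly, using a spectrally compatible viability dye to exclude dead cells.

The evidence is limited and laboratories disagree, so a pilot plate should cross inhibitors or vehicle with the presence or absence of glucose. Choose the shortest exposure that clearly raises median intensity in living cells. Respiration-dependent cells, brief exposures or antimycin alone may need no withdrawal, and RPMI would require its own validation.

Cells rich in the cystine transporter SLC7A11 may die by disulfidptosis within the treatment period and need an earlier reading. Such death does not demonstrate superoxide production. To establish specificity, overexpress mitochondrial superoxide dismutase, SOD2, which should remove most of the induced fluorescence even if the starved cells still die.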